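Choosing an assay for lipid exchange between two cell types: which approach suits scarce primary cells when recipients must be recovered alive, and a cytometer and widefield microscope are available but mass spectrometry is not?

I'd use a fluorescent fatty acid pulse-chase in a small coculture, read by live imaging and flow cytometry. Label donors with 1 to 2 µM BODIPY 558/568 C12 for 4 to 16 hours, wash three times with medium containing 0.5% fatty acid-free BSA, and rest them for an hour. Mark recipients with CellTrace Violet, then mix about 1:1 in a 96-well plate, starting with 10,000 to 20,000 of each. Imaging one well at 2, 6 and 24 hours finds your time point without using up cells.

Recovery depends on whether your cytometer sorts. If it does, collect live, single, violet-positive cells through a 100 µm nozzle into serum-containing medium. Exclude doublets carefully, since an attached donor mimics transfer.

If it only analyzes, put donors in 0.4 µm inserts with recipients below, then image the recipients in place and run just a small aliquot. This is gentle, but it misses transfer by contact and can hold back large vesicles or lipid droplets. To catch those carriers, give a parallel well fresh, unfiltered donor medium, cleared of cells at 300 g for 5 minutes with any floating layer kept. Conditioned medium is also better when the cells need different culture schedules, while magnetic donor depletion allows direct coculture without a sorter.

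Include unlabeled and single-color controls, plus recipients given the final donor wash to reveal carryover. Swap the labels to test the reverse direction, and optimize on a cell line first. The signal tracks a fatty acid analog, so it won't identify which native lipids moved.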